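A fisheries analyst would reasonably assume that a boat obliged to report its position will show up in port between trips. But transmitters go quiet near the dock. Insist on an in-port record, and two voyages become one, leaving you too few trips.

A fly geneticist makes a similar bet, that a mutant produced by transposon excision will show a deletion near the insertion site. Some lines lose the protein without one, possibly through a distant regulatory lesion, and get discarded. Each rule demands evidence that certain real cases never supply.

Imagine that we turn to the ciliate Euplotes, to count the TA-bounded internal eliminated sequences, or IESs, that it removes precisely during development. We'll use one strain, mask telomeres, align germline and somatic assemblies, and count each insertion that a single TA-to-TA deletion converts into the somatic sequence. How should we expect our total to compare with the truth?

We too have made one kind of evidence compulsory, so exceptions can only pull our count down. Paramecium tells us where to look. There, a retained spacer of a few bases is the silent port call: the aligner misses it and joins two IESs into one insertion. One deletion then removes too much, and the pair goes into the bin like the misjudged fly. I'd expect most Euplotes elements to be recovered, with a possible shortfall among close neighbours whose size I can't predict.

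We can check by testing rejected insertions, and sites marked only by excess read ends, as tandem pairs. Find two neighbouring TAs at the somatic junction, even one base apart, and seek that same stretch inside the insertion. Take the minimum element size from our confident Euplotes calls. Count two IESs when both parts meet it, both are TA-bounded, their removal restores the somatic sequence exactly, and reads confirm the spacer and outer junctions.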